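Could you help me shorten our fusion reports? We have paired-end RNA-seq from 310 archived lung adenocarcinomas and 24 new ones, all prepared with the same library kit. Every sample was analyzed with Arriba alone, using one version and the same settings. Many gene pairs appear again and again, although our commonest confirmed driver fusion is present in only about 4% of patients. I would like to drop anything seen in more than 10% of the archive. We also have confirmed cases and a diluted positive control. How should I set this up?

Your plan is suitable. Archive counts need extra care when several callers' outputs are merged, because the noisiest can make a fusion look common even though the others detect it only where it is real. You used one caller throughout, so the archive describes the same program that produced your new calls. There are no votes to separate, and an ordinary frequency filter will do.

1. Harmonize gene names across old and new samples. Match pairs regardless of order, keeping orientation, breakpoints and read counts for review.

2. For each pair, divide the number of archived patients in whom it was called by the number analyzed. Count each patient once, however many samples or breakpoints they have.

3. Remove pairs above 10%. That leaves a comfortable margin over your commonest driver at 4%. Revisit the cutoff if your patient mix changes.

4. Remove likely read-throughs, meaning pairs of same-strand genes less than 200 kb apart. Start with a minimum of four supporting reads as well, since a frequency filter cannot catch rare false calls.

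5. Send known pathogenic pairs to review even when they fail a filter. A real driver may have very few reads in a biopsy containing little tumor.

6. Run the diluted control and the confirmed cases through the filters, leaving each patient out of the archive when testing their sample. Repeat with step 5 switched off, and note where any true fusion disappears. That tells you how a driver missing from your known list would fare.

7. Arrange separate review for any event types you care about that your caller detects poorly. Filtering cannot recover something that was never called.

Once the confirmed fusions come through, apply the filters to your 24 new tumors and inspect the read alignments for the candidates that remain.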